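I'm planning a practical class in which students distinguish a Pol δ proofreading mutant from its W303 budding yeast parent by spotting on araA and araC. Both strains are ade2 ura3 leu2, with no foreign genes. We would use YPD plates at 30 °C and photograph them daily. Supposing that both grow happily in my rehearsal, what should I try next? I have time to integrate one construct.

Between your plate and the polymerase lie two separate jobs, getting the compound inside and changing it into its working form. Failure at either looks identical from outside, and improving the one that is already adequate does little good. Here those jobs are nucleoside transport and phosphorylation. It is tempting to blame entry and spend your construct on a transporter, but the cells would then hold unactivated drug, and your students would still see two matching rows of spots.

Which job limits the response is known for W303. On defined medium lacking thiamine, adenine, uracil and leucine, native uptake is enough, and the chief block is adding the first phosphate. Human adenosine kinase (ADK) and deoxycytidine kinase (DCK) together overcome it for both drugs.

Use your construct to place both at LEU2, with ADK under the TEF1 promoter and DCK under the ADH1 promoter. Replace YPD with that defined medium, since uptake on rich plates can't be assumed. The construct restores only leucine prototrophy, so repair ade2 and ura3 as well, or start from Ade⁺ Ura⁺ stocks. Rehearse over five days with doses starting around 10–20 μM, and give the class one that stops the engineered mutant while its engineered parent grows.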